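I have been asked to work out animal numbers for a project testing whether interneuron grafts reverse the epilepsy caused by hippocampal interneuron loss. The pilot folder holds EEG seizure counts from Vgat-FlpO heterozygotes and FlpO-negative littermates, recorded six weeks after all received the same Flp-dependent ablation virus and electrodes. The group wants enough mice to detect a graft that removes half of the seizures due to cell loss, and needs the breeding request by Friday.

My calculation depends on how many seizures are due to cell loss, and this pilot cannot tell me. Subtracting the littermates' rate credits ablation with anything the genotype contributes. Vgat-FlpO heterozygotes can seize after injection and implantation alone, perhaps half or more of them, and their rates can resemble those of mice several weeks past ablation. That evidence is thin and may not hold for our colony, but the stakes are large. Sample size scales with the inverse square of the effect, so if the true effect is half what I assume, we need about four times as many mice.

I will request a preliminary cohort first.

1. We will randomize carrier littermates to ablation or control, with identical surgery. Noncarriers will be reported separately.

2. We will express the diphtheria toxin receptor virally so that ablation can be triggered later. Controls will be receptor-expressing carriers given saline and reporter-expressing carriers given toxin.

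3. After two weeks of recovery, we will collect at least a week of continuous baseline video-EEG. At r seizures daily, the chance of seeing none in T days is exp(−rT), or more with clustering, so rare seizures will mean a longer baseline.

4. We will record through ablation and for at least four more weeks, extending to the planned graft assessment. Each week gets its own analysis, since a severe first week may leave only a modest later excess.

5. I will calculate the mean change in daily seizures in ablated carriers minus the mean change in control carriers. Half of that value, at the assessment time, is our target graft effect.

6. I will check that control rates stay steady and whether baseline frequency predicts the response.

If the mice seize at baseline, the proposal must describe grafting against an epilepsy that ablation at most worsened. I should also note that prolonged early seizures may contribute to later ones. Friday's request will cover this cohort only.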